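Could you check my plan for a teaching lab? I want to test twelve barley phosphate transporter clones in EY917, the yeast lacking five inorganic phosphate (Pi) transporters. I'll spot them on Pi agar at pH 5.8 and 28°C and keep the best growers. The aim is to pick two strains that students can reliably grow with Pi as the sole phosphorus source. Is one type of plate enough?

Failure on Pi alone can hide a growth advantage that appears when 1 mM glycerol-3-phosphate (G3P) is also supplied. Just one protein, EgPT8, is known to show that contrast, and only from looking at plates, but it justifies plating with and without G3P before declaring a candidate inactive.

You aren't making that declaration. Your students need strains that grow on Pi as their sole phosphorus source, so a clone that needs G3P would be useless to them whatever it transports. Your plate tests exactly the property you want.

Grow the clones to an OD600 of 1 in selective medium with 1 mM G3P, then starve them in phosphate-free medium for 4 hours. Set the OD600 to 0.5 and spot tenfold dilutions on your Pi agar, including the empty vector and a known transporter on each plate. Look at three and six days, checking that the known transporter grows and the vector doesn't.

One type of plate is enough. Keep the two strongest growers and list the others as not selected.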